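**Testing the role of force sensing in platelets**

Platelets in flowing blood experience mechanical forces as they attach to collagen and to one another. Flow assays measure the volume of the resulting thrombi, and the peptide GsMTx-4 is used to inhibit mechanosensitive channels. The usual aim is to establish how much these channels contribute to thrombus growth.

Most people first compare GsMTx-4 with vehicle. That may overestimate the contribution, because the peptide also reduces P2X1 calcium responses by some 40% in washed platelets, and P2X1 promotes thrombus growth in whole blood.

Instead, divide each donor's sample among vehicle, 2.5 µM GsMTx-4, 1 µM NF449 to antagonise P2X1, and the two drugs together. This works in PPACK-anticoagulated human blood on collagen at arterial shear. Read the total effect from GsMTx-4 versus vehicle, and action beyond P2X1 from the combination versus NF449. Give both reductions, naming the baseline for each.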